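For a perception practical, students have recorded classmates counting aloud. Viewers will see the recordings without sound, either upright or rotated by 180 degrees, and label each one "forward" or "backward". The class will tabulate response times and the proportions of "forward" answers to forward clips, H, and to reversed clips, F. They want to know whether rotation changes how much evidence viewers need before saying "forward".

Run the orientations in separate blocks, counterbalance their order, and shuffle direction within each. To see why, assume viewers say "forward" whenever apparent normality exceeds a threshold. If mixing makes uprightness count as normality, forward and reversed upright clips both gain evidence. With z the inverse cumulative normal, that gain cancels in sensitivity, z(H) − z(F), but lowers the criterion, −[z(H) + z(F)]/2. Flipping may additionally delay rotated trials. Holding orientation steady should reduce both artifacts while preserving the sensitivity difference. This account remains a hypothesis, which randomly assigning viewers to mixed or blocked sessions would help test.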